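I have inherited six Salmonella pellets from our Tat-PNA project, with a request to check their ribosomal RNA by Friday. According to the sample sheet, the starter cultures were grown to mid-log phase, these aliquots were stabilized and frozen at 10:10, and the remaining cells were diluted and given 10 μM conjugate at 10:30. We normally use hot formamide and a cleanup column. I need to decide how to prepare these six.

Is there any reason to change the preparation? Hot formamide can shift the apparent sizes of 23S and 16S rRNA when cells have been treated with intact Tat-PNA, even after column cleanup. For such cells, I would compare it with lysozyme lysis first. My pellets, however, were frozen twenty minutes before dosing, so they never met the conjugate. I will use formamide and the column as usual, load equal amounts on a denaturing gel, and take the bands at face value.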